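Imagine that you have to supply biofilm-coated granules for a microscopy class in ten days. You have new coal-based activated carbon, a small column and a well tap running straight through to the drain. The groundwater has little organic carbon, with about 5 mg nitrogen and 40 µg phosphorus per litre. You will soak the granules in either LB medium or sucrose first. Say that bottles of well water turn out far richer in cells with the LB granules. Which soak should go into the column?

Most of you will say LB, but choose sucrose. In a closed bottle of this water, growth on sucrose is limited by a shortage of minerals, so LB wins. In a once-through column the order reverses. Expect about five times as many attached cells with sucrose as with LB at around day eight. The flowing water may help by continually bringing nitrogen and phosphorus, although nobody has shown that. The habit to take away is that preloads for a column should be compared in columns, at the flow you intend to use.

For your class, shake washed, dried carbon in sterile sucrose at 5.9 g/L, using 4 mL per gram, for 24 hours at room temperature and 150 rpm. Shake it for another 24 hours in sterile purified water. Pack it and feed it upwards at 3.3 m/h, with about two minutes' contact time.

The peak is temporary, so count backwards from the class. Begin soaking today, start the flow in two days, and collect granules from the top layer eight days after that.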